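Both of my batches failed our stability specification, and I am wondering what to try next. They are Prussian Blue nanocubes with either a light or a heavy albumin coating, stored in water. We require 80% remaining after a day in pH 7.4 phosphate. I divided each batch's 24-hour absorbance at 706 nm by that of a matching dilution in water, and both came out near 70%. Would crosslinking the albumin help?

Numbers like these arise when two separate effects multiply. Within seconds of reaching pH 7.4, the particles' band moves to a shorter wavelength and falls to roughly 80% of its height in water, reversibly and without decomposition. Slow degradation then acts on that lower signal. A batch that is nine-tenths intact can therefore appear only about seven-tenths intact, so yours may already pass.

Before crosslinking, measure again:

1. Equilibrate the phosphate buffer at the test temperature and zero the instrument on it.
2. Mix stock into that buffer and read at once, ideally within 60 seconds. This is the 100% value for that replicate alone.
3. Use the buffer peak, usually near 685–690 nm, for every reading.
4. After a day, verify that the pH is unchanged and calculate 100 × A(24 hours in buffer) / A(freshly mixed in buffer) from blank-corrected values.

Compare that figure with your specification. The two coatings may give different initial steps, so a blanket correction cannot settle whether either passes. The water dilutions serve only as stability controls.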